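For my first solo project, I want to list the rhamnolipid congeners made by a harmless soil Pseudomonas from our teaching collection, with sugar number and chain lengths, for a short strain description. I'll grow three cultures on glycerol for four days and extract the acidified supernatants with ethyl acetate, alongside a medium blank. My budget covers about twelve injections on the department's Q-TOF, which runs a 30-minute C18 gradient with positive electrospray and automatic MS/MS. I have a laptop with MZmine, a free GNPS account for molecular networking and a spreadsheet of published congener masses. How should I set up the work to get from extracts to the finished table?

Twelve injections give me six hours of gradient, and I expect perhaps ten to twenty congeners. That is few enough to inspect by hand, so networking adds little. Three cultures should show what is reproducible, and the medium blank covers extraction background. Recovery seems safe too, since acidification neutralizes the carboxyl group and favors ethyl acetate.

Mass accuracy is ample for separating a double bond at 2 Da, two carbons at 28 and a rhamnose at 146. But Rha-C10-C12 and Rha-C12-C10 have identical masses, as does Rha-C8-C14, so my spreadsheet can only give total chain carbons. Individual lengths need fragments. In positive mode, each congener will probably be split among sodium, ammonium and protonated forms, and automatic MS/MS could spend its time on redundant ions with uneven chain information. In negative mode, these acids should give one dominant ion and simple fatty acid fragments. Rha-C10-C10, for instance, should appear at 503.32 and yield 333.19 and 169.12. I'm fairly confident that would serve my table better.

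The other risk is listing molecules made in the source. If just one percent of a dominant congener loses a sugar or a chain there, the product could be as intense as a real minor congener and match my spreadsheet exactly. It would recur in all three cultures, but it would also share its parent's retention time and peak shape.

When two ions share a peak, though, how do I know which is the parent? Coelution shows only that they probably come from one compound. Limited experimental evidence suggests something that reasoning would not: in positive electrospray, monorhamnolipids can give weak ions with exact dirhamnolipid formulas, apparently by gaining rhamnose in the source. I can't assume that changing polarity prevents this, so I won't automatically keep the heavier ion.

I'll request negative mode and run a dilute pool, a solvent blank, the medium blank and the three cultures, leaving six injections for repeats. In MZmine I'll overlay each pair differing by 146.058. A dirhamnolipid counts only if it has its own peak, normally earlier on C18. Where a weak heavier ion merely tracks a strong monorhamnolipid, I'll keep the monorhamnolipid and note its partner as a suspected artifact. The table will list putative congeners present in all three cultures and absent from the blanks, with retention time, sugar number and whichever chains the fragments support.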